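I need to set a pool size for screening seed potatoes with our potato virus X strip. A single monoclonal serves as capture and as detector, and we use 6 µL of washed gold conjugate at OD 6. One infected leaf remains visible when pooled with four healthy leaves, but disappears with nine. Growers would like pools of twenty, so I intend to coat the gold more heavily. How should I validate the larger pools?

The usual remedy for dilution is more detector, but here it could shrink your usable pool. Detector binds first and may hide the epitopes needed for capture, even on a repetitive virus with washed conjugate. Weak pools should be most vulnerable, so settle the dose first.

Find the lowest antibody loading that keeps salt-challenged OD 1 gold at an A540/A620 near 3. Prepare blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that loading, and check their spectra for aggregation. Cross each with OD 0.5, 1, 2, 4, 6 and 8 at 6 µL, bracketing your current loading too. Run weak pools and healthy sap in duplicate. Take the strongest stable condition with clean blanks, extending the range if it lies at an edge.

Findings differ among labs, so let this grid decide. Some strips favor OD 0.5, and others improve until background caps them at 4–6.

Then serially dilute several weakly infected leaves in healthy sap, with replicates, and adopt the largest pool that stays reliably positive.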